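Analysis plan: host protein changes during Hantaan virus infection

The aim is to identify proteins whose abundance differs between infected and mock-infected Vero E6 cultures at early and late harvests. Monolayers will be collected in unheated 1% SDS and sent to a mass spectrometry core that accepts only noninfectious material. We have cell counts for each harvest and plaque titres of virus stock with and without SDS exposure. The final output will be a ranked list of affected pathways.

The natural first move is to calculate the log reduction from the stock titres and use it to clear the shipment. That figure describes free virus only. Hantavirus-infected cells can remain infectious after 30 minutes in unheated 1% SDS, despite its strength as a denaturant. The collection method will therefore be revised and verified first.

1. We will adopt 0.5% NP-40 for 30 minutes at room temperature as the candidate, without substituting Triton. Its record is limited to one cell line and laboratory. If heating proves acceptable, the heated procedure will be validated in its own right.
2. We will test the complete buffer on at least three infected monolayers, at the greatest cell count and least buffer volume in the study. Everything else depends on this material representing the hardest real sample.
3. Lysates will undergo two cycles of dilution and 100-kDa ultrafiltration. Infected cells treated with saline will be processed alongside to demonstrate recovery.
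4. Processed uninfected lysate will receive a low dose of virus. Micelles can stay above the filter, and this control will reveal whether they prevent survivors from growing.
5. All retentates will be cultured on fresh cells for no less than 7–9 days and then passaged. Supernatants will be read by immunostained plaque assay, as hantaviruses cause little visible damage.
6. Any positive treated replicate will fail the procedure, and a control that does not grow will void the run. Outgrowth titres will not be converted to percentage kill, because survivors multiply.
7. Following a pass and biosafety approval, infected and mock cultures will be harvested identically under the validated conditions and shipped.

We will then compare normalised log protein intensities at each harvest, control the false discovery rate and rank pathways. Enrichment will use the detected proteins as its background, since NP-40 extracts some cell compartments poorly.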